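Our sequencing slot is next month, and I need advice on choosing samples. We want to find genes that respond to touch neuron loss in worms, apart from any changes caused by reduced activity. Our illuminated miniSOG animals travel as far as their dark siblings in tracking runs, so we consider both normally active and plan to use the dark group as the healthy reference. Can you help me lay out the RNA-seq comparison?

Matching tracks can arise when ablation leaves movement intact, or when miniSOG has already slowed both groups without light. In the second case, your healthy reference is impaired, and expression changes shared by both groups will cancel. Evidence for this dark defect varies among labs, so check before collecting RNA.

Film carriers and background-matched noncarriers, each lit and unlit, plus a mec-4 loss-of-function mutant to verify sensitivity. Use hermaphrodites on food, resting undisturbed for 30 minutes before a 15-minute recording. A touch test cannot substitute.

Above all, estimate unlit carrier speed minus unlit noncarrier speed, with an interval allowing for plate and day. If it is negligible, light alone does nothing, and the mutant is slow, your activity assumption holds.

If carriers start out slow, screen independent or lower-expression lines, as the insertion or background may be responsible. Should ablation slow a healthy line, activity remains a confounder for your gene list.

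Sequence all four groups from independent cultures. For each gene, subtract the light response in noncarriers from that in carriers.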